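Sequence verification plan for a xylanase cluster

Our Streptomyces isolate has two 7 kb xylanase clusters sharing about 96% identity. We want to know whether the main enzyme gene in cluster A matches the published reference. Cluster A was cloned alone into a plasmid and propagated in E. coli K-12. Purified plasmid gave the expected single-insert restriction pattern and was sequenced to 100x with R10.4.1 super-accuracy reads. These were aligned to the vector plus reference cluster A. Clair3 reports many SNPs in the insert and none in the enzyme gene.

We will interpret the calls in the standard way. Missing calls become suspect when a long repeat is also rich in variants, because reads from one copy can align to the other and weaken the signal from real SNPs. Here the sequenced plasmid contains only cluster A, as does the alignment reference. Cluster B can neither contribute reads nor attract them, so no work to separate the copies is needed. The many SNPs elsewhere in the insert do not change this, since Clair3 usually handles dense variation well in unique sequence.

Routine quality control will confirm that the whole coding sequence is covered by well-mapped reads on both strands, and that no filtered SNP or indel record falls within it. If those checks pass, we will report that the cloned enzyme gene is identical to the reference, giving its coordinates and minimum depth.

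Passing variants in the rest of the insert will be tabulated with their predicted coding effects. The conclusion will apply to the cloned cluster A, and the plasmid will then proceed to enzyme assays.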